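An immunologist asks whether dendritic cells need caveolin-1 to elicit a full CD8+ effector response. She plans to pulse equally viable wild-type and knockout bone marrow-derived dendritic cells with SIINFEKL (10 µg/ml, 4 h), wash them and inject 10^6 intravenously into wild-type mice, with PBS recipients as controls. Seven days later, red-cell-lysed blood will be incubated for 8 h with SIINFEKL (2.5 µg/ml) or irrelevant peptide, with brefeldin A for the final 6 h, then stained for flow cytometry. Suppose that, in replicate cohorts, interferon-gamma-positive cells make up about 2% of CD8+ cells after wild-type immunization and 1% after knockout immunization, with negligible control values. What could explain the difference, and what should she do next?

SIINFEKL loads directly onto H-2Kb, bypassing antigen processing, and all recipients are wild type. The difference therefore points to the injected dendritic cells, which without caveolin-1 may reach splenic T cell zones less well, survive less long, retain fewer peptide-MHC complexes or provide weaker costimulation or cytokines.

Interferon-gamma staining misses specific T cells that respond poorly, so the drop could mean fewer specific cells or a smaller functional share. That would matter for a claim about clonal expansion. Her question is about the effector response, however, and either explanation means that it is weaker. With negligible controls and replicate cohorts, she can conclude that these dendritic cells need caveolin-1 for a full response, with its loss roughly halving the frequency of circulating interferon-gamma producers.

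Next she should compare surface Kb-SIINFEKL, CD80, CD86 and priming of OT-I cells in vitro, then co-inject differently labelled dendritic cells to follow their arrival and persistence in the spleen. Normal priming in vitro with fewer cells in T cell zones would favour a trafficking or survival defect.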